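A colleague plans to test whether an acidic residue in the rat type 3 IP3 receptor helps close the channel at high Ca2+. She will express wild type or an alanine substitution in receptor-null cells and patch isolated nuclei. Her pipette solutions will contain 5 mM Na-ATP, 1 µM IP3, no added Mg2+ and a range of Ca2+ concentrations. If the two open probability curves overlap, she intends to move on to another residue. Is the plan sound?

She needs a low-ATP series before she can drop the residue. In human type 1 receptors recorded in DT40 nuclei without added Mg2+, 5 mM Na-ATP can conceal the weakened inhibition caused by mutations at the CD site, a putative inhibitory Ca2+-binding site. Going from 1 to 10 µM IP3 does not expose the defect in that site's double mutant. Whether rat type 3 behaves this way is unknown, but her plan would miss it if it did.

She should record both genotypes at 100 µM Na-ATP, the level that works for type 1, with 1 µM IP3 and no added Mg2+. Her 5 mM series stays as the second condition. Each series must cover the wild-type rise, peak and decline and extend far beyond 10 µM Ca2+. Since ATP binds Ca2+, every solution needs its free Ca2+ calculated and measured.

Within each ATP level, she should look for a mutant that activates and peaks normally but stays more active as wild type declines. That pattern means weaker inhibition and a residue worth pursuing. If neither series shows it, she should report no defect detected under these conditions.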